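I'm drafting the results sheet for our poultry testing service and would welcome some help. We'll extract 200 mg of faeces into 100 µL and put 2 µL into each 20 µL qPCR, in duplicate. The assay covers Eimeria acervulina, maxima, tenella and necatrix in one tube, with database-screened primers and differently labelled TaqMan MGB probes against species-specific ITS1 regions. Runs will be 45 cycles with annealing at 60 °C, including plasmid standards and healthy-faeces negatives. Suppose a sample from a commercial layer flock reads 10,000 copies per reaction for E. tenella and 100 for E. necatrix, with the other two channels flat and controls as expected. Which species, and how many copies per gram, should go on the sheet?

I picture an ITS1 molecule leaving the hen inside a tough oocyst. While the sample waits, warmth and air may allow sporulation, multiplying the copies without changing their species. At extraction, the molecule escapes only if the wall breaks, so I would want bead beating. Both steps could shift the count severalfold, which matters for inferring oocyst numbers, but the result remains a valid count of recovered copies.

Once in the tube, the molecule melts and meets four sets of primers and probes every cycle. Could tenella DNA, or another parasite's, pass as necatrix? Tenella and necatrix are close relatives, and an apparent cross-reaction of 1% would explain the smaller signal. However, their ITS1 sequences differ substantially, and the wrong template would need both to amplify and to bind a mismatch-sensitive MGB probe at 60 °C. With screened primers and species-specific targets, I think that unlikely, and more distant parasites less likely still.

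A real necatrix molecule crosses threshold roughly seven cycles after tenella, in a mixture already partly consumed. Competition could weaken its curve, but a hundredfold excess is usually manageable, and it would tend to hide necatrix rather than create it. One hundred copies is also comfortably above the range of chance dropout.

Each reaction receives one fiftieth of the extract, equivalent to 4 mg of faeces, so I multiply by 250. I would report E. tenella at 2.5 × 10⁶ and E. necatrix at 2.5 × 10⁴ ITS1 copies per gram, with E. acervulina and E. maxima not detected, noting that these are not oocyst counts.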